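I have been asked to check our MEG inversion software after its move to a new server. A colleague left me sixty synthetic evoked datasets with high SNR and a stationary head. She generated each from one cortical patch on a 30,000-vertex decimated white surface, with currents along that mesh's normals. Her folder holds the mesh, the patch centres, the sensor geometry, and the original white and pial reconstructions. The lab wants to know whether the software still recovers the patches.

What matters most is to invert with the same geometry that generated the signals, so I will load her mesh and fix the dipoles along its normals.

Do I need those pial files? With real recordings this clean, I would want them. Cortical columns need not cross the white boundary at right angles. Recovering full-resolution normals would not address that, and would only turn the dipoles about 10°, short of the roughly 15° MEG can detect. I would instead try pointing each dipole from its white vertex to the matching pial vertex, a change of around 25°.

But no real columns produced these signals. She placed the currents along the decimated normals, which makes those directions exactly right. Any other choice would introduce an error into my test.

So the ordinary procedure stands. I will compute lead fields from her mesh and sensor geometry, invert all sixty datasets, and measure the distance from each recovered peak to its known patch centre. If the distances are large, I will examine the installation and settings.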